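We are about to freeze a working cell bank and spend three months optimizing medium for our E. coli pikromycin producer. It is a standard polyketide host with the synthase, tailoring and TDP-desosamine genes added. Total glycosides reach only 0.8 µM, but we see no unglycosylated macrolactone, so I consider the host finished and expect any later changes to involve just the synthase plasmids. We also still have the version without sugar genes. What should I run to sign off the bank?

Hold the bank until you have compared both strains in matched cultures. Sugar genes can sharply reduce macrolactone production without leaving any aglycone, so your host may be far from finished.

Calibrate the compounds separately, then divide the producer's total molar glycosides and aglycones by the other strain's aglycones. If the result is near one, proceed. If it is far lower, remove the precursor drains rmlC, wecDE and vioAB where present, sparing rmlAB. Gains can reach tenfold or more but may not transfer between hosts, so bank whichever strain gives more glycoside in triplicate.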